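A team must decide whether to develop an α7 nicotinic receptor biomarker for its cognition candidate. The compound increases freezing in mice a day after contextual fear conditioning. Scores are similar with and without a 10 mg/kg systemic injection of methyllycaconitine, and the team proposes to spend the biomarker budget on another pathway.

If α7 mediates the effect, freezing reflects agonist binding in the brain. A competitor at concentration B, with dissociation constant K, alone occupies f = B/(B + K). It multiplies the required agonist concentration by 1 + B/K, which equals 1/(1 − f). For this injection, f may be near 0.16, giving an easily missed 1.2-fold shift. Subcutaneous NS-6740 at 10 mg/kg can approach 0.98, giving fiftyfold. Hence retest at high occupancy before reallocating money. Since laboratories' results vary, determine f locally as 1 − treated/vehicle specific radioligand binding in forebrain.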